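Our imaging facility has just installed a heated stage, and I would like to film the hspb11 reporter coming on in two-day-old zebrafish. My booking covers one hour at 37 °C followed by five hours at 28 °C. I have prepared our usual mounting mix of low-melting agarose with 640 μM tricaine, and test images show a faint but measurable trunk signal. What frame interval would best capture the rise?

The tricaine in your mounting mix would be present while the embryos are warm, so you would probably have no rise to film. Mild heat seems to switch this reporter on by provoking muscle hyperactivity, and anesthesia for that single hour abolishes the response.

Do the heating before you mount anything. Put embryos in small wells of drug-free medium with room to thrash, and watch for extra twitching at 37 °C. Return them to 28 °C, then anesthetize and mount a fresh batch at each hourly time point, including four and five hours, when the increase should be clear. Separate batches spare you from assuming that anesthesia throughout recovery is harmless.

At every point, plot mean trunk intensity in heated embryos divided by that in unheated siblings, using matching orientation and exposure.

For the final point, add heated and unheated groups that spend the treatment hour in tricaine, with 20–30 embryos in each of the four conditions. Expect their ratio to be about one. This check matters because the effect is documented for only one line and heating regimen.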